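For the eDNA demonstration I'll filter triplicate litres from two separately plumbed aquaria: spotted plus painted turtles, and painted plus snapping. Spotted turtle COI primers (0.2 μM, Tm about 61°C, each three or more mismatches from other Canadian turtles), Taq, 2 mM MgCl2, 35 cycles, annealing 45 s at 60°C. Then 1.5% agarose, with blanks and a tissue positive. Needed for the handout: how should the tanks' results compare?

Picture a piece of spotted turtle mitochondrial DNA leaving its owner in shed skin or faeces. Nucleases attack it over hours to days, but the turtle keeps replacing it, and separate plumbing gives it no route to the other tank. Once bottled it is no longer replenished, although nearly all copies would have to disappear to erase an aquarium's signal. With prompt filtering and extraction or freezing, plenty should reach the tube intact.

There it melts and meets matching primers at 60°C. That is close to their Tm, but the primers are in vast excess, and Taq stabilises each one that binds by extending it. Painted and snapping turtle templates have a different experience: three or more mismatches at each site make binding brief at this temperature. They would need successful priming from both ends to yield a band, which is unlikely under these conditions, especially with mismatches near the 3′ ends. Their presence therefore shouldn't mask or mimic the target.

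Our molecule could also reach the wrong sample on a wet funnel or glove. Thirty-five cycles can reveal modest carryover, but clean equipment for each tank makes that unlikely, and a blank taken through filtration checks it.

For the handout, all three samples from the spotted plus painted tank should show one band at the same position as the tissue positive, possibly fainter. All three from the painted plus snapping tank, and the blanks, should lack that band. Any faint haze near the dye front is probably primer dimer.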